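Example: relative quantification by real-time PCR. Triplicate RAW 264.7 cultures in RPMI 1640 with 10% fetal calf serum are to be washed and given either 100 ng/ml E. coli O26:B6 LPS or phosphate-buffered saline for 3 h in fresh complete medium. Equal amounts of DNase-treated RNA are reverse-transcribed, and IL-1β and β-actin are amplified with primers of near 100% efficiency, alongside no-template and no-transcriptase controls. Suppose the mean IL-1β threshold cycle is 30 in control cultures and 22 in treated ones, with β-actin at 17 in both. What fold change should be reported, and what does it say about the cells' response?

At near 100% efficiency, the product doubles each cycle, so reaching threshold one cycle earlier means twice as much starting template. Subtracting the β-actin threshold cycle (Ct) corrects for differences in cDNA input.

In control cultures, ΔCt is 30 − 17 = 13, and in treated cultures it is 22 − 17 = 5. Thus ΔΔCt is −8, and the fold change is 2^8 = 256.

Could LPS-induced cell death produce this difference? Three hours at 100 ng/ml is a standard activating exposure, too brief for appreciable killing of these cells. Equal amounts of RNA also gave identical β-actin values, which argues against general degradation, and losing a few cells could not enrich one transcript hundreds of times over another.

Provided the negative controls are clean, report an approximately 256-fold increase in IL-1β mRNA, normalised to β-actin, relative to saline-treated cells. The macrophages have responded to LPS with a strong, early induction of this inflammatory gene, as expected from TLR4 signalling.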